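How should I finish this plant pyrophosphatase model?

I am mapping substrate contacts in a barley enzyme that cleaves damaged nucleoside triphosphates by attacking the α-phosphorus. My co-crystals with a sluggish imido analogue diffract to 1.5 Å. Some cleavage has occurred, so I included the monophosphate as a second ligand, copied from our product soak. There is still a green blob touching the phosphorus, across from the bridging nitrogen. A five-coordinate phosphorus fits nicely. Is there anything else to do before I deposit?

Best answer: Yes, get a structure of product that was made inside your crystals. In-line attack inverts the phosphorus and puts the new oxygen just where you describe your blob. The phosphate can stay that way even when neither metal nor leaving group is visible. Soaked product can settle into a different pose, so your mixture may have failed only because it contained the wrong conformer.

1. Repeat the analogue co-crystallization exactly and let the drops grow old. Do not top up the analogue, which can keep substrate in the site.
2. Estimate the hydrolysis rate constant k from drop assays or phosphorus-31 NMR. First-order conversion reaches 95% at about 3/k. Harvest at several ages, since the lattice may alter the rate.
3. Prove that the reaction has finished. Omit maps should show a clear monophosphate and no β- or γ-phosphate. Check phosphorus anomalous differences if you can measure them. Without this independent evidence, the comparison would be circular.
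4. Starting from a ligand-free model, build the phosphate into omit density without imposing a known pose. Confirm it in several crystals.
5. Overlay the aged and soaked structures on your partly reacted one, and see which places an oxygen in the blob.
6. Refine substrate at occupancy q and the aged product at 1 − q, keeping both tetrahedral. Take q from the leaving group, provided it departs after cleavage.

A five-coordinate model may fit equally well, and two opposed tetrahedra can average to look flat. Look for the other signs of a mixture: leaving-group density weaker than the α-phosphate, inflated leaving-group B-factors at full occupancy, and a fading attacking water.

The evidence for this comes from a single dUTPase, and relaxation between the poses was inferred. Your product might relax or escape before collection. If both preparations show the same pose, use either.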